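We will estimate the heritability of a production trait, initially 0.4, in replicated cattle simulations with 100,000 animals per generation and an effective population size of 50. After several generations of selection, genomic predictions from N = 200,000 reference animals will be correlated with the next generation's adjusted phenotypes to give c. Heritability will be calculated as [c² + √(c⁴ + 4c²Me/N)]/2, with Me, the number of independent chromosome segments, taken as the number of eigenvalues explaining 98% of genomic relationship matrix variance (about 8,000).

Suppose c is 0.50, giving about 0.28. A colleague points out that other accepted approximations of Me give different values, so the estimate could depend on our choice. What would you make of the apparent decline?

I'll trace the genetic variance from the founders to the final number. Selection ties some up in negative associations between loci and removes some by shifting allele frequencies. Drift takes roughly another 1% per generation. These are real reductions in the variance expressed by later animals.

What remains must pass through markers, estimated effects and another round of recombination, and each step leaves a little unpredicted. Could that explain the decline? With heritability still at 0.4, I would expect accuracy near 0.95 and c near 0.60. Getting 0.50 would require accuracy to drop to 0.79. With dense markers, long haplotypes and 200,000 recent reference animals, that seems too large a loss, although a smaller one could depress the estimate slightly. Adjusting phenotypes should discard little when simulated fixed effects are this well estimated.

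Finally, c enters the formula, where Me appears only through Me/N, here 0.04. Halving Me to 4,000 gives 0.27, while doubling it to 16,000 gives 0.31. Even zero gives 0.25. Recovering 0.4 would take about 48,000 segments. For an effective size of 50 and a genome of roughly 30 Morgans, the usual approximations give several hundred to several thousand, so most alternatives would lower the estimate.

I would read this as a real decline, to about 0.28–0.29 give or take a few hundredths. The reference population is too large for the choice of Me to explain it. I would report that sensitivity range alongside the true genetic variance in the simulated validation generation.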